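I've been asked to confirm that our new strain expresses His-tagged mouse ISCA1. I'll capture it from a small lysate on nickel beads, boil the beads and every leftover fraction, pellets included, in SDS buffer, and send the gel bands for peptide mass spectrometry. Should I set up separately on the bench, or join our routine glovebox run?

I'd be borrowing an atmosphere chosen for other proteins, and a protective setting doesn't always keep a newcomer soluble. ISCA1, unlike ISCA2, can precipitate during anaerobic purification while staying soluble and loaded in air. That is unexplained and varies between labs, so anyone wanting holoprotein should check both atmospheres, spectra before yield.

But precipitation only hurts if I need soluble protein. I'm denaturing every fraction, including the pellets, and precipitated ISCA1 gives the same identifying peptides. At worst, the band turns up in another lane. I'll join the glovebox run, boil the samples as planned, and cut the band from whichever lane has it.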